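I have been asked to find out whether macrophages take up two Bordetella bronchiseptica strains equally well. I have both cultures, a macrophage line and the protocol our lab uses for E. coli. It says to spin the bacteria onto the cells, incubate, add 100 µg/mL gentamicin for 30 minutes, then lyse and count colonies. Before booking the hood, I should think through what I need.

What catches my eye is an enteric dose paired with just half an hour. This species can need about 1 mg/mL in that time. I may recover only 0.01% of my input, so even 99.9% killing could leave ten outside survivors per internalized bacterium. Washing won't remove the adherent ones, and my strains would look alike.

Support for that dose is thin, so I'll titrate first. Each strain's full inoculum gets 0.25, 0.5, 1 or 2 mg/mL in cell-free medium for 30 minutes at 37 °C. I'll wash away the drug, plate everything and take the lowest dose that repeatedly gives blank plates.

I'm dropping the spin too, since forced contact speeds cytotoxic damage and lets gentamicin into the cells. I'll infect at 100 bacteria per cell for an hour, treat, and check lactate dehydrogenase release against uninfected wells. If it's raised, I'll shorten the infection. Otherwise I'll wash, lyse in 0.5% Triton X-100, plate and report 100 × recovered count / input count. Any difference will need inside/outside staining before I believe it.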